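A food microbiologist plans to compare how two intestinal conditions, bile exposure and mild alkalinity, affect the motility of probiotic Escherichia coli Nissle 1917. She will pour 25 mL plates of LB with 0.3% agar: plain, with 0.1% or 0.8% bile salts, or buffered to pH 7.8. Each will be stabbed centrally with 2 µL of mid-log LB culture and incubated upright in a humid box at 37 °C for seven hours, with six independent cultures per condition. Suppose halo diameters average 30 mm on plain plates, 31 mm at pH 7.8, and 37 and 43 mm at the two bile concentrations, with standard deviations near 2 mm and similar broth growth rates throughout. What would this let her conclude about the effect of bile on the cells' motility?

Increases of 7 and 13 mm are far beyond the scatter with six cultures, and they rise with dose, so I wouldn't doubt that the halos are larger. Halo size depends on growth as well as swimming, but similar broth growth rates make that an unlikely explanation. A slight alkaline shift from the bile salts is also a poor candidate, since pH 7.8 barely changed the diameter.

The harder issue is that adding bile changes the plate as well as the cells. Bile salts are detergents, and 0.1% and 0.8% are enough to lower surface tension and improve wetting, and might alter a gel as weak as 0.3% agar. Neither the plain nor the alkaline plates share that change. Does stabbing dispose of this? It helps, because cells swimming within the water-filled gel should care little about surface tension. But some of a 2 µL inoculum can well up around the stab, and on moist, soft agar in a humid box a surfactant could let those cells spread across the top. That could also increase with dose while leaving broth growth untouched.

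I can't say that this happened. Bile could really alter swimming speed, tumbling or chemotaxis. The difficulty is that both explanations could produce these diameters. She can cheaply check whether the leading edge runs through the depth of the agar or lies on its surface. For a claim about the cells themselves, she should track bile-grown and untreated cells in liquid under the microscope, each with and without bile present.

From the plates alone, she can confidently conclude that bile salts increase Nissle's halo diameter in soft agar by about 23% and 43%. Whether the cells themselves become more motile remains unestablished.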